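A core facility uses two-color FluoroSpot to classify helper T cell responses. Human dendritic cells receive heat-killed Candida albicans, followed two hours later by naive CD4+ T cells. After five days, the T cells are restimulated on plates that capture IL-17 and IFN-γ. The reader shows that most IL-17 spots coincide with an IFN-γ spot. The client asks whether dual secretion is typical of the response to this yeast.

Each spot reflects a cell's earlier instruction. Active TGF-β during that instruction restrains IFN-γ, but dendritic cells need many hours after sensing yeast through dectin-1 to supply it. Two-hour priming therefore favors dual spots, whichever instrument counts them.

To separate schedule from stimulus, calculate dual spots divided by all IL-17 spots in three donor-matched conditions: short priming, 48 h priming, and short priming plus 20 ng/ml active TGF-β1. If dual spots become a minority in the latter two, early T cell addition probably caused their dominance. Evidence for this timing is limited, so run the comparison before answering the client.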